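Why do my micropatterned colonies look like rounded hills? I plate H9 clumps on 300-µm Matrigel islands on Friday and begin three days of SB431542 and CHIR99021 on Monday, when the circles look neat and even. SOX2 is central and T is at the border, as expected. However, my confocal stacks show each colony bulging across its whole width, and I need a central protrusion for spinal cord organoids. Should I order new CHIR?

Most people wait for neat, filled circles and then trust the staining, but filled circles mostly produce domes, and domes usually stain correctly anyway. Your weekend of growth is therefore the first suspect. Reseed, feed the next morning, and inspect that afternoon. Begin SB431542 and CHIR99021 once most islands are about half covered or more, while uncovered matrix remains. If they have already closed, plate fewer cells. The best coverage is not firmly known, so try a few levels and judge them by day-three side views, looking for a peak surrounded by a flat base.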